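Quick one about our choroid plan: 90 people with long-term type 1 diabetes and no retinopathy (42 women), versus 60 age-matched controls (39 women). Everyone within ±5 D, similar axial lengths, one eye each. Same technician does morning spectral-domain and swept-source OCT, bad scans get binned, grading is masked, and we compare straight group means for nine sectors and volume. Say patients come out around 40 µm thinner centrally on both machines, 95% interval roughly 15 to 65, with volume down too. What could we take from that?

I'll walk through what happens to each eye, since the choroid is vascular and responds to handling. The OCT light itself should do little. Dilating drops, if used, can shift thickness slightly, as can caffeine, posture and recent glucose or insulin changes. I'd expect those effects to be roughly a few to ten or so micrometres, and only the difference between groups counts. With one technician, morning visits and the same routine, I can't plausibly get 40 µm from them.

Then I come to binning bad scans, which also selects eyes. A thick choroid has a harder-to-see outer boundary, and diabetic lens haze could worsen that, so I might preferentially lose thick choroids among patients. But I'd need substantial, lopsided losses to move the mean this far. Swept-source sees the deep boundary better and gives the same answer, which also argues against a boundary artefact. I'd simply report exclusions by group.

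The last step is taking straight means, and here I notice that women make up 47% of patients but 65% of controls. Men tend to have somewhat thicker choroids. If I allow a rough sex difference of 20 to 50 µm, that 18-point imbalance contributes about 4 to 9 µm. It also makes the patients look thicker, so adjusting for sex should slightly enlarge the deficit. Age and axial length, the bigger determinants, are already comparable.

I'd take the result as good evidence that people with long-term type 1 diabetes have a thinner central choroid and lower macular choroidal volume without visible retinopathy. The central deficit is about 40 µm, plausibly 15 to 65, and I'd report a sex-adjusted estimate alongside it. It remains a cross-sectional association, so it wouldn't show progressive thinning, reduced blood flow or a higher risk of later retinopathy.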